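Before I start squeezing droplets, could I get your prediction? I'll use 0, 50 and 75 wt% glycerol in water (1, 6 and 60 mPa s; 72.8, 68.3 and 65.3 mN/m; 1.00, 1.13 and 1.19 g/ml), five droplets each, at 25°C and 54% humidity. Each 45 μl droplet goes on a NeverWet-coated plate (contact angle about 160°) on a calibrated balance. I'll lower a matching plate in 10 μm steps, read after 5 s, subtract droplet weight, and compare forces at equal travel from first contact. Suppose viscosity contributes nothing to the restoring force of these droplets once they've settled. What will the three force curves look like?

Let's follow a droplet. It lands with a radius of about 2.2 mm and sags under gravity. Capillary lengths run from about 2.7 mm for water to 2.4 mm for the strongest glycerol, so starting heights differ by roughly 0.1 mm. Measuring from first contact removes that offset, leaving only a small shape effect.

After each step, even our most viscous droplet settles well within a second, so at 5 s we read a static capillary force.

Meanwhile, each millimetre of travel takes at least eight minutes. Water loses very roughly 2 μl in that time, while 75% glycerol is near equilibrium with the air. Shrinkage and lost weight could lower water's apparent force by around a tenth. That won't change the curve's general shape, but it can blur a small ranking, so we should reweigh afterwards.

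We expect three nearly overlapping curves, rising from zero and steepening as the droplets flatten. Surface tension alone would put the glycerol curves about 6% and 10% below water, and evaporation may close or slightly reverse those gaps. Nothing will resemble the sixtyfold spread in viscosity.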